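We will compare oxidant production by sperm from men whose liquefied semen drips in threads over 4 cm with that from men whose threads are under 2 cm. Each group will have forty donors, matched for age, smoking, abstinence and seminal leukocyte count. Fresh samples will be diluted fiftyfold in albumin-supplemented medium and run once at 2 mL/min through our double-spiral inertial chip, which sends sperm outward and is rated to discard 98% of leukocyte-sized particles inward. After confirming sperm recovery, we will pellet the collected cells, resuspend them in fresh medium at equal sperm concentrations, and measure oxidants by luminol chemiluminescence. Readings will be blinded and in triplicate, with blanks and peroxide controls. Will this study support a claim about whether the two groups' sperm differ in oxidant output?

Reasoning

Luminol reports oxidants from any cell, and an activated neutrophil can outshine a sperm by a hundredfold to a thousandfold. Suppose semen contains one leukocyte per hundred sperm. Removing 98% leaves one per five thousand, adding roughly 2 to 20% to the sperm signal. With matched starting counts, that background is tolerable, provided the chip performs equally in both groups.

But inertial sorting relies on a balance between lift and secondary-flow drag in a water-like fluid, and these groups are defined by thread length, which reflects elasticity. Stretched macromolecules add a size-dependent force that can move leukocytes away from the inner wall. Does fiftyfold dilution remove it? Viscosity should become nearly that of the medium, but elasticity can persist in very dilute solutions. At 2 mL/min, channels of typical dimensions generate shear around ten thousand per second, so relaxation times of only a fraction of a millisecond could matter. If removal slipped to 90% in the long-thread group, leukocytes would add 10 to 100% to its signal. Neither matched input counts nor good sperm recovery would reveal that.

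Seminal antioxidants could also differ between groups and quench the light, but dilution followed by pelleting and resuspension leaves too little to concern me. Pumping and centrifugation can stimulate sperm somewhat, yet both groups receive the same brief handling at similar viscosity, so I would not expect that to create a difference. Unequal leukocyte carryover remains the one bias tied directly to group membership, and blinding, triplicates and peroxide controls cannot detect it.

As designed, the study would not securely attribute a difference to sperm. I cannot say that enough elasticity will survive dilution, but I am confident that a modest sorting failure could mimic the result being sought. I would add anti-CD45 bead depletion after the chip in both groups, then count residual leukocytes in the final suspensions, examining enough cells to detect one per tens of thousands of sperm.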